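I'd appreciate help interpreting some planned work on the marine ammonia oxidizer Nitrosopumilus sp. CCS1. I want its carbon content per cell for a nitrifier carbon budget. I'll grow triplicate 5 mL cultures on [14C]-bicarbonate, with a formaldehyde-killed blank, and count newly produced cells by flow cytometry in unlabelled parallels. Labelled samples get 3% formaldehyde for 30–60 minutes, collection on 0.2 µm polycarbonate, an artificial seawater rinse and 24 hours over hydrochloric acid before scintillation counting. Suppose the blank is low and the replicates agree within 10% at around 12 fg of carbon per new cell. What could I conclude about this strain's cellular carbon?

I start with what the counter sees, which is acid-stable carbon-14 retained on the filter. Given the medium's specific activity, including its unlabelled inorganic carbon, that becomes newly fixed particulate carbon. For an autotroph, dividing by newly produced cells is a sensible measure of carbon per cell.

Could something else supply those counts? Trapped bicarbonate or carbonate should be driven off by the acid, and any residue would also appear in the killed blank. If the cells had made no biomass, the live filters would look like that blank. Released organic carbon mostly passes through polycarbonate, so I see no likely source of a large false signal.

What could hide carbon? Formaldehyde can release small metabolites, and neither the blank nor agreement among replicates would reveal this. However, most cell carbon is in protein, nucleic acid and lipid, which should stay behind. I'd roughly estimate a loss of 5 to 15%, making the true value about 13 to 14 fg. That would matter greatly if you were measuring release into the filtrate, but only modestly here.

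These slender cells might also slip through 0.2 µm pores while still being counted by cytometry. Doubling the answer would require half of them to escape. Yet a typical Nitrosopumilus rod occupies roughly 0.02 to 0.05 µm³, so 12 fg already implies a high carbon density, leaving little room for a large hidden loss. Counting cells in an unlabelled filtrate would check this easily.

I'd conclude that CCS1 contains about 12 fg of carbon per cell under these growth conditions, probably slightly underestimated, and I'd use that in the budget. I'd describe it as carbon retained in fixed cells and account for released dissolved carbon separately if you need total fixation.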